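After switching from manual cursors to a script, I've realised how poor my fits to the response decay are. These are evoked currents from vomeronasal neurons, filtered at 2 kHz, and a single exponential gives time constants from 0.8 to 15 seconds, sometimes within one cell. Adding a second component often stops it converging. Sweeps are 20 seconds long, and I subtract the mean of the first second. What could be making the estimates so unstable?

Most likely, your sweeps are too short to separate a slow decay from the baseline. In order, I'd check these:

1. The tail is truncated, so the time constant trades off against a free offset. Fix the offset at zero and record for 60 seconds or more.
2. The baseline drifts, which subtracting a mean won't correct. Inspect blank sweeps, and fit drift only where there is no response.
3. The fit includes the peak or plateau. Start after stimulus washout, around 80% of peak, with time reset to zero.

Overlay the fits and residuals, then refit with the last five seconds removed. A large change means the time constant is poorly constrained or the decay isn't exponential. Drop the second component, and for existing data report half-decay time after smoothing to about 20 Hz.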